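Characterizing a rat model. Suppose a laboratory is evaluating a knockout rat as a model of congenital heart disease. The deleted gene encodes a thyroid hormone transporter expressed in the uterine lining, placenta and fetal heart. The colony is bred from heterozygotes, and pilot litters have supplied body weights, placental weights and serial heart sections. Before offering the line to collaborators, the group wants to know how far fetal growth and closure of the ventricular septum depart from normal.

All fetuses in a litter share one pregnancy, so anything that affects them equally is invisible in comparisons among them. A mutation that alters hormone transfer may do just that. Genetically normal pups can then be small or malformed, and using them as the standard understates the phenotype or conceals it altogether.

The essential remedy is to breed wild-type pairs concurrently with the heterozygous pairs. Proceed as follows.

1. Draw both sets of breeders from the same colony, matched for age and parity. Collect both crosses around septal closure and again near term. Base numbers on the variance between pilot litters, since the dam is the unit for comparing crosses.

2. Maintain four categories: nulls, heterozygotes, intercross wild types and control-cross wild types. If the gene is imprinted, note that the heterozygotes mix two parental origins.

3. Read all hearts blind and plot defects against body weight. An open septum in a light fetus may reflect delay, which the later collection helps distinguish from a lasting defect.

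4. Fit each age separately, because effects can change direction. Include cross, genotype, sex and litter size, with litter as a random effect.

5. Subtract intercross wild types from nulls to obtain the fetal genotype effect. Subtract control-cross wild types from intercross wild types to obtain the shared effect. Their sum is the full departure from normal.

6. Inspect the shared effect. A narrow confidence interval around zero justifies littermate controls for that outcome. If the groups differ, review mating times and litter sizes, and present both baselines.

7. To trace a shared effect, use reciprocal heterozygote × wild-type matings or embryo transfer. The two basic crosses cannot distinguish maternal, paternal and sibling influences.

Support for this design comes from one mouse gene, Dio3, on one background, and the hormonal explanation remains unproven. Step 6 shows whether the concern applies to these rats.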